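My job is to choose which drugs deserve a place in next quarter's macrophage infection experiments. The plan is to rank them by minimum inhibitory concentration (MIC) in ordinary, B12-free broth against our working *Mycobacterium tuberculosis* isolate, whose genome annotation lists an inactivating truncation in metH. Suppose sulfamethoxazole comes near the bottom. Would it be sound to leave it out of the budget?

Most people would simply cut the drugs with the highest MICs. Here, that could cost me a drug that works inside macrophages. This isolate's B12-dependent methionine synthase, MetH, is defective, and in such strains vitamin B12 sharply increases sulfamethoxazole susceptibility.

Before ranking, I need MICs in plain 7H9-S, with 0.3 mM B12, and with B12 plus 1 mM methionine, counting only conditions whose drug-free wells grow. I also need a MetH-intact strain, since ours alone could flatter the drug. If B12 lowers the MIC fourfold or more, I will budget for macrophage tests of both strains.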